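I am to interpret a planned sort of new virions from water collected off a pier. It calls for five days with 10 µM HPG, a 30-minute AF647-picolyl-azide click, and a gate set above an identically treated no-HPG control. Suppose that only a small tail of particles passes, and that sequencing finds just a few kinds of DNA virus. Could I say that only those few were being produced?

A small tail might be dismissed as stuck dye, but the matched control already accounts for that.

My concern is what gets left behind when a cutoff is applied to objects that are only just measurable. The brightest members pass, and can look like a complete, small population even when they are the edge of a large one. After a short click, our tail might be just the virions carrying most dye. I could say that the recovered viruses were probably being produced, but calling the rest inactive could badly understate the active community.

I will ask that we start with a six-hour click, free of oxygen and with the dye at only 0.1 µM. Compared with half an hour, this can lift virion fluorescence and reduce background without making the DNA unfit for sequencing. It won't justify every absence, since genomes under 10 kb remain hard to recover. We will bubble the solutions with argon and use fresh cocktail giving 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. Sample and control will both spend the full six hours sealed with little headspace, in the dark at room temperature.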